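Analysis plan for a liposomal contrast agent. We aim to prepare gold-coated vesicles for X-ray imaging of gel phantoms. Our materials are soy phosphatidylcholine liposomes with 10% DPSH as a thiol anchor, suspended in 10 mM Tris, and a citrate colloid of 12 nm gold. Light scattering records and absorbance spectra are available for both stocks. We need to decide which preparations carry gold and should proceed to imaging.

Scattering data from citrate gold mixed with DPSH vesicles in low salt usually describe two separate populations, because both are negatively charged. The phosphate on DPSH repels the particles before Au–S bonds can form. We will therefore require a positive vesicle surface before any coupling.

1. We will measure vesicle zeta potential in the working Tris. Negative stocks will be replaced with phosphatidylcholine, DOTAP and DPSH at 65:25:10 by mass, then extruded and remeasured. We expect a value approaching +40 mV at pH 7.

2. We will add 100 µL of liposomes at 3 mg/mL to 220 µL of stirring colloid at roughly 1 mM gold atoms. Stirring will continue for two hours at room temperature.

3. We will repeat this at several ratios, measuring bare vesicles and gold alone alongside the mixtures.

4. A preparation will pass only when the signs agree. Its Z-average should grow by about 15–45 nm, its polydispersity should remain around 0.2 or less, and it should have no separate gold or aggregate peak. Its plasmon maximum, with the liposome spectrum subtracted, should lie about 10 nm further red. Its zeta potential should drop toward +15 mV.

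5. A lower Z-average with a broader distribution and a small-particle peak will be scored as free gold. Movement of the fitted vesicle peak will not count by itself, since it can rise by 15 nm without binding.

6. The passing preparation with the most gold will go to imaging. We will not infer complete coverage from its size.

7. We will prepare matching vesicles without DPSH, because DOTAP can hold gold electrostatically. Support for Au–S bonding is indirect, and if both kinds behave alike we will report attachment only.

These benchmarks rest on one gold size and a narrow range of DOPC formulations containing 2% anionic fluorescent lipid. They remain provisional for soy lipid until checked against our own controls.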